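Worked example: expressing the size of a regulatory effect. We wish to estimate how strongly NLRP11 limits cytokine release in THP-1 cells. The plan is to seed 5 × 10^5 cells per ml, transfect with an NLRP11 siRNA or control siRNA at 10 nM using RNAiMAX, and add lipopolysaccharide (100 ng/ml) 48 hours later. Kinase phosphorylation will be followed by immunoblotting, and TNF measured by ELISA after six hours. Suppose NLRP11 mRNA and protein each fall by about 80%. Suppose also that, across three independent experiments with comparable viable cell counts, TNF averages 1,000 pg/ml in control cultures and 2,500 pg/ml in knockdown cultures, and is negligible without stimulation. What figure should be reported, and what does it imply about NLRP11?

I first want to know what separates these cultures besides NLRP11. Both receive the same lipid, siRNA dose and lipopolysaccharide, and viable counts are comparable, so general transfection stress and cell number should cancel in the ratio.

Sequence-specific effects wouldn't cancel. Could this duplex stimulate innate RNA sensors? Negligible TNF without lipopolysaccharide argues against that, although it doesn't strictly exclude priming. Could it silence another regulator? That would have to more than double TNF to explain the whole result. With a modest 10 nM dose and confirmed loss of the intended protein, I find an on-target effect more likely, and a second siRNA or rescue would secure the attribution.

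Background is negligible, so I can divide directly: 2,500 over 1,000 is 2.5.

I would report a 2.5-fold increase in six-hour TNF release, or 150% above control, after about 80% knockdown. Equivalently, control cells release 60% less than depleted cells. This supports NLRP11 being a substantial brake on lipopolysaccharide-induced TNF in THP-1 cells under these conditions. Complete loss might have a larger effect, but I wouldn't scale the figure up, since the response needn't be linear in protein level.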